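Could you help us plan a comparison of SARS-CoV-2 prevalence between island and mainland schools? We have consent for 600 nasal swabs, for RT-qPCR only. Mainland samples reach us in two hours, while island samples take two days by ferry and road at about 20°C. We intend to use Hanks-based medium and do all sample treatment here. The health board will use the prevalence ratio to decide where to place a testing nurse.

Your ratio depends on weak positives surviving both journeys. Nasal RNases get much longer to act on island samples, which could make those schools look healthier than they are. Nothing done on receipt repairs that.

1. Above all, give both regions tubes preloaded with 0.4 mg/mL proteinase K in 1 mL of nuclease-free water, in place of Hanks medium. Swabbing directly into this should hold the RNA for about three days at room temperature.
2. Make batches fortnightly. The enzyme tolerates that long in unbuffered water, so schools need no freezer.
3. Verify the route first, as the stability evidence is sparse and does not cover hot or longer journeys. Hold nasal fluid spiked near the detection limit in fresh and aged tubes under worst-case ferry conditions. Against day zero, a 3.3-cycle delay means about tenfold loss. Check paired patient swabs too.
4. On delivery, heat the sealed tubes at 37°C and then 75°C, for 30 minutes each, before purifying RNA. Maintain infectious precautions until inactivation is proven locally.
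5. Record transit times, and recollect overdue swabs before calculating the ratio.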